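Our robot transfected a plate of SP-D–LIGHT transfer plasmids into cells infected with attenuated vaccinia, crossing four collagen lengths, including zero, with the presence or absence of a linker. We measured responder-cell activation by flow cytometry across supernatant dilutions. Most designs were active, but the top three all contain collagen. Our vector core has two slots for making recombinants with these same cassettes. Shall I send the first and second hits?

Send the top hit and your best collagen-free design, favouring one with a linker. Collagen-containing fusions can excel from plasmids yet express poorly from the viral genome, so your first two hits could fail together. Identical cassettes offer no guarantee.

Have both viruses built at once, then infect production cells at matched multiplicity and harvest together. Titrate the supernatants in your cytometry assay and keep the virus giving reproducibly more activity per volume. Evidence across fusion partners is lacking, so let that measurement decide.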